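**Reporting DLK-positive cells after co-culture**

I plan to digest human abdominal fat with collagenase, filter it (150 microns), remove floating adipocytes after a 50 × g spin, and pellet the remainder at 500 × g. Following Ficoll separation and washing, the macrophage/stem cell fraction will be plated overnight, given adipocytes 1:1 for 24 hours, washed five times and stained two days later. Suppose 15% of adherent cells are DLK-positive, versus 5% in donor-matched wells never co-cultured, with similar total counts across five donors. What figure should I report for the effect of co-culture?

Let's start with what else could put DLK-positive cells in those wells. Adipocytes might carry over during isolation and later be counted as new fat-lineage cells. But they float, whereas we collect a pellet, run it through Ficoll, wash it and keep what adheres. DLK1, or Pref-1, is also a preadipocyte marker that is switched off as adipocytes mature. And any survivors would enter both sets of donor-matched wells, so they would already be included in our 5% baseline. They are a poor explanation for the gap.

The adipocytes we add deliberately deserve a closer look, because only the co-culture wells receive them. They could bring along stromal cells that settle and attach, or a few could stick and begin to dedifferentiate. How many would we need? For every 100 adherent cells, we have to explain ten extra positives. If the passengers were about 5% positive, like our control cells, adding them would not raise the percentage at all. We would need roughly one strongly DLK-enriched passenger, or one attached and converted adipocyte, for every ten adipocytes added. That is a lot to ask of buoyant cells given 24 hours of contact and five washes. Similar total counts also argue against a large influx, although they cannot exclude a small one.

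So we can report that co-culture increased the DLK-positive share of adherent cells by 10 percentage points, from 5% to 15%, which is a threefold level relative to matched controls. We should give the mean of the five within-donor differences with its confidence interval. With similar totals, this also means about three times as many positive cells per well. The figure describes DLK expression after co-culture, and leaves open whether those cells arose by proliferation or by switching the marker on.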